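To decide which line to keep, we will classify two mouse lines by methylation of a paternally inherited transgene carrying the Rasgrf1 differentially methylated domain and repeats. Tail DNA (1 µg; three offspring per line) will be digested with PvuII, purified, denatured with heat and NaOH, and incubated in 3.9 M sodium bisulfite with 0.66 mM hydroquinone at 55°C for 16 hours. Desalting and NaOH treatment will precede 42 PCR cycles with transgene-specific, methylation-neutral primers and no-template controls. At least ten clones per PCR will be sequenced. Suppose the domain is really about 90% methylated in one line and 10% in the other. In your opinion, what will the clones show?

The obvious expectation is that clones from one line will retain cytosine at about 90% of CpGs, while those from the other will read as thymine at about 90%.

The main thing that could undo this is template loss. Sixteen hours in bisulfite at 55°C destroys much of the DNA, and 42 cycles can amplify a handful of survivors, so ten clones might all descend from one molecule. However, 1 µg of mouse DNA contains roughly 150,000 copies of even a single-copy hemizygous transgene. A 99% loss would still leave about 1,500, ample for ten largely independent clones of an ordinary short amplicon. Three offspring per line also make it very unlikely that one unrepresentative PCR would decide the outcome.

The straightforward expectation holds. With at least thirty clones per line, one set will be mostly heavily methylated and the other mostly unmethylated, with occasional exceptions. Individual mice may stray by roughly 10 to 20 percentage points through sampling, but the lines will separate clearly enough to choose between them.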